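When two things raise a score, a group rich in one can seem rich in the other.

Hearing areas in zebra finches are mapped by the gene activity that follows song playback. But playback makes many birds hop, and hopping activates the same gene, so movement areas can pass for auditory ones.

In super-resolution microscopy, correlation between two labels measures whether proteins lie together. A scarce protein gives noisy dots, which probably weaken the correlation, so becoming more plentiful can resemble moving closer. Both scores have an uninvited contributor.

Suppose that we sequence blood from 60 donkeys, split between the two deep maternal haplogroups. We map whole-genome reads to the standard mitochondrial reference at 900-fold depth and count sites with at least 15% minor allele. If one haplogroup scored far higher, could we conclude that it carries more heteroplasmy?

These groups also differ in distance from their common yardstick, and any such difference that feeds a score can pass for biology. Like hopping or abundance, divergence from the reference raises the reading, possibly because genuine reads are lost and nuclear copies of mitochondrial DNA gain weight. Expect the more distant haplogroup to score higher, despite the depth and threshold.

The conclusion would therefore be premature, since a reference from another lineage inflates apparent heteroplasmy. Unlike hopping birds, these animals needn't be excluded. Map each to a complete reference from each haplogroup with identical settings, see whether both groups look worse on the other's, and compare only the lineage-matched counts.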